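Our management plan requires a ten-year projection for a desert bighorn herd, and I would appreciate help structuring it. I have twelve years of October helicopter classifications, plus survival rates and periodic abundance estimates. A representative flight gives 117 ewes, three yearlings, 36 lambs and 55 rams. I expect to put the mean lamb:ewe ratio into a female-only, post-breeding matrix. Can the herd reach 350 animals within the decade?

Settle recruitment first, because an error there compounds for ten years. Desert bighorn surveys often show very few yearlings, probably because observers include both sexes among the ewes. A ratio diluted that way and applied only to adults would understate growth.

1. Compare each year's yearlings of each sex with half the previous lambs times survival, adjusting for coverage. At 60% survival, 36 lambs should leave about 11 of each sex, against your total of three.

2. If the deficit persists, calculate R each year as lambs divided by ewes plus all yearlings, including males and unclassified ones. Your example gives 36/120 = 0.30, only slightly below the ordinary ratio.

3. Make the larger correction by applying R to adult females and 2R to yearling females, who represent both sexes in the denominator. Advance the animals through survival and aging, then calculate that fall's female lambs as 0.5 × R × (adult females + 2 × yearling females).

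4. Verify the total before halving. If your 120 animals are 98 adults and 11 yearlings of each sex, 0.30 × (98 + 22) returns 36 lambs. Adults alone return about 29.

5. Use flight photographs or marked sheep to see where yearling males are recorded. If many are missed or called rams, doubling inflates recruitment. Try one plus the number of yearling males per yearling female in the denominator instead, and test it, since that adjustment has no established track record.

Is the pooled model certain to give a better projection? No. It reproduces the lambs by construction when the yearling sexes enter equally and the model's yearling share matches the survey's. Whether it beats the usual model at predicting growth is an open question. Run both from your early surveys and compare them with your later abundance estimates.

If most years resemble your example, judge the 350-animal target with the pooled model, using 2 unless the check on males calls for less.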